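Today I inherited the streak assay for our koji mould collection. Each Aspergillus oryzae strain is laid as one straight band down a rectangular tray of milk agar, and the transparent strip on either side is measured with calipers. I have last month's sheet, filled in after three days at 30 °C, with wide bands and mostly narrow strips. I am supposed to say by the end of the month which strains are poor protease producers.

A quick answer from that sheet could label my fastest growers as my poorest secretors. A band advances sideways just as a round colony advances outward, so it can bury the strip it has cleared. Could I measure sooner? There might be hardly any enzyme yet.

What I need is a stationary band with its enzyme still working, and the refrigerator should give me that. I'll streak equal conidial doses on replicate trays of the same depth and nitrate-free recipe. They get 3 days at 30 °C, a pen line along each edge, and then 7 days bagged at 4 °C. I'll record band width C and total cleared width H, and calculate (H − C)/2.

I don't know that these timings suit streaks, so I'll photograph a pilot. Edges must stay on their lines, a known producer must clear past them, and blank agar must stay cloudy. If space is tight, every strain gets less growth time. Even then the screen is rough, so I'll assay supernatants before calling anything poor.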